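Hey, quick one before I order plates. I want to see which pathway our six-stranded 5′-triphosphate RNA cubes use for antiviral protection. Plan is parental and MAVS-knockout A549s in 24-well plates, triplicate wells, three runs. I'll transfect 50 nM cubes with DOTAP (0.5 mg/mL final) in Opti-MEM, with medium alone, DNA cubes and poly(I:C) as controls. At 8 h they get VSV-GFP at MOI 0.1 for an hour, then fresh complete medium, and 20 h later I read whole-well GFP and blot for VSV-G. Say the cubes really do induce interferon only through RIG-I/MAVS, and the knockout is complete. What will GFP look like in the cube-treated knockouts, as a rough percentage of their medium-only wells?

Let's write the ratio down: GFP in cube-treated knockouts over GFP in medium-only knockouts. With MAVS gone, the cubes induce no interferon, so we would get about 100% if signalling were the only difference. But the top wells also spend eight hours in DOTAP, and the bottom wells never see it.

How much lipid is that? Ordinary transfections use roughly 5 to 30 µg/mL, and we have 500 µg/mL, or about 0.7 mM. If a cube is roughly 100 kDa, 50 nM gives us about 5 µg/mL RNA, or 15 µM phosphate. That is a charge excess of around 45-fold, so most of the cationic lipid is free, with little protein in Opti-MEM to bind it. We should expect membrane damage, reduced translation and detachment. Whole-well GFP depends on how many healthy cells remain to grow virus, so this will look like protection, and VSV-G will fall too. Dividing by medium-only wells cancels none of it.

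Could the lipid push the other way by helping virus attach? It can, but VSV starting at MOI 0.1 should already spread through much of the control monolayer in 20 hours. That leaves little room for a gain, and better entry cannot replace lost cells.

So as written, we should expect well under 100%, plausibly 10 to 50% as a very rough estimate, and lower if the monolayer lifts. It would mimic MAVS-independent protection, with the giveaway being a similar drop for DNA cubes in the same DOTAP. Let's first check whether 0.5 mg/mL was meant to be the stock concentration, then titrate around 10 to 30 µg/mL with a viability readout in both lines. We should add DOTAP-only wells and compare against lipid-matched DNA cubes. At a tolerated dose, the knockouts should read near 100% of that control.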